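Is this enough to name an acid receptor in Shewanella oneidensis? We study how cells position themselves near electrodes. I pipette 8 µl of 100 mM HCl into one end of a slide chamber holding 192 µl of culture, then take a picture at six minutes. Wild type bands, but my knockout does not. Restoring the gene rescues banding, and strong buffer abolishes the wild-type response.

So far, you can say that the gene is required for banding after bulk acid addition. Your dose mixes to 100 × 8 / 200 = 4 mM, so titrate fresh and spent medium to see how far the pH falls. A mutant can fail in acidified medium while retaining gradient sensing. Rescue cannot distinguish these, and buffer suppresses both the gradient and the background shift.

The deciding experiment is immediate escape at constant bulk pH. Deliver 25–100 mM HCl through a microinjection needle, at about 0.4 picoliters per minute into 270 µl. Film at 30 frames per second from five seconds before insertion until 30 seconds afterward. A motile nonchemotactic control should remain evenly spread. Express nearby swimmer counts as percentages of their preinsertion mean, using at least three movies per strain.

Include multiple-receptor knockouts, because normal escape by a single knockout may reflect a backup receptor. Look for the combination that removes escape.

This discrepancy is documented in only one species, so your assignment could survive, but the movies are how to check.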